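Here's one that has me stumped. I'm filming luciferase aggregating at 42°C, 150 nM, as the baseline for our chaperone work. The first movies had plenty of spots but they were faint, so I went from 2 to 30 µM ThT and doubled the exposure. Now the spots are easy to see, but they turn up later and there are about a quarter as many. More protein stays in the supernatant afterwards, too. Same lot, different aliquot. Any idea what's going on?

The extra ThT is probably suppressing aggregation. At 30 µM you have a 200-fold excess over luciferase, and it could stabilise the folded protein or bind intermediates. ThT is also a benzothiazole, like luciferin, so binding at the substrate pocket is plausible. More protein in the supernatant suggests a real reduction, beyond any counting problem.

The longer exposure is the next suspect, since excited dye can chemically modify protein, although bleaching alone would not explain the supernatant. Third is the aliquot, which may contain fewer seeds or a different protein concentration.

You can separate these in one session:

1. Thaw one aliquot, spin it cold at about 20,000 g for ten minutes, check its concentration and make a single dilution.
2. Set up duplicate wells with 0, 0.5, 1, 2, 5, 10 and 30 µM ThT, matching solvent and warm-up time.
3. Film one set at the original exposure and keep the other dark. Add another 30 µM well at the doubled exposure.
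4. At the end, sample each for your supernatant assay, then bring all wells to 30 µM and count fresh fields, so detection is equal.

If aggregation falls with increasing dye even in the dark, it is the ThT. Use the lowest concentration that lets you detect spots and matches the sample grown without dye. About 1 µM is a reasonable start, but tolerance depends on the protein, so even your original 2 µM needs this check. If only illuminated wells differ, reduce the light or take fewer frames. If everything is sparse, compare spun and unspun protein from another aliquot, and check that the liquid really reaches 42°C.

To see faint spots at low dye, try 2 by 2 binning, a higher numerical aperture and filters suited to roughly 440 nm excitation and 485 nm emission. If the sample tolerates the light, average about 50 frames of 50 ms per time point, then bandpass filter the image to locate spots. Failing that, stain separate samples at each time point or follow light scattering.

Settle this before adding chaperones, because a baseline already suppressed by dye could hide their protection.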